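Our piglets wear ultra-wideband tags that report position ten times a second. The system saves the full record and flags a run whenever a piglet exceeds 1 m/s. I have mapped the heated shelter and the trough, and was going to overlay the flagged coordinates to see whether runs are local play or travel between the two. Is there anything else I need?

Include the track from about 1 s before each run to 1 s after it. Piglets start and finish below your speed cutoff, so the flagged fragment can make a shelter-to-trough journey look like activity at one end. Label both versions as shelter, trough, both or neither, report both, and infer travel from the longer one. That margin is provisional for piglets, so check video and try 0.5 and 2 s. Longer windows touch more zones regardless, so compare with equally long run-free windows matched for piglet, period and starting zone.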